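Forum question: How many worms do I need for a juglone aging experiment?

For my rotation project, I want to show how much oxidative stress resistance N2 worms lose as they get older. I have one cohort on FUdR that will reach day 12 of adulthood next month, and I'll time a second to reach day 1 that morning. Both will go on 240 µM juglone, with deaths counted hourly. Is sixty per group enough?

Best answer: Add ages before adding worms. Juglone resistance can peak around day 3, and day 1 adults can die sooner than day 12 adults, so your pair could suggest that aging helps. Test days 1, 3, 5, 8 and 12 together, using at least three biological replicates of twenty each, and measure loss from whichever age survives best. Cross-check with paraquat and heat, since an early rise could reflect real defenses or differences in juglone uptake, which remain untested. Labs disagree about the early trend, so pilot your own dose and staging.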